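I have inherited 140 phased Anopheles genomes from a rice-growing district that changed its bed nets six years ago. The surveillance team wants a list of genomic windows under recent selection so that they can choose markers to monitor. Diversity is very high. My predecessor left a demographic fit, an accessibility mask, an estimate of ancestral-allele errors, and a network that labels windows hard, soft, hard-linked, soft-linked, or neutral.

Six years may not have fixed much, and that network's training sweeps all reached fixation. I might hope unfinished hard sweeps would surface as soft, but they mostly get called linked, probably because their mixture of swept and unswept haplotypes mimics a flank. I could discard the very windows the team needs.

So I will retrain with four more classes: partial hard, partial soft, and a linked version of each. All nine get about 2,000 simulations under our demography, with our mask and polarization errors. Partial sweeps will stop uniformly between 0.20 and 0.99, and soft sweeps will start at up to 0.20. Targets go in subwindow six of 11, or a random other one for linked classes.

The convolutional network will receive diversity, frequency-spectrum, linkage, iHS, and SAFE summaries, normalized across subwindows with related rows together.

I expect to catch roughly three quarters of partial hard sweeps without much harm to the old classes. Other groups' experience is mixed, so I must compare both networks' held-out confusion matrices, separating type and position.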